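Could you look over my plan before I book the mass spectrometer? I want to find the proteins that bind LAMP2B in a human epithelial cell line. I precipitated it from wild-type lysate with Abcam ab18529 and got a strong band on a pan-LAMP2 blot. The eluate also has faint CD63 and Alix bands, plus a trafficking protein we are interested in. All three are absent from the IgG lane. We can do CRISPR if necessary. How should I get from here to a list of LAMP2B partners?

The usual approach credits LAMP2B with everything enriched over IgG, but ab18529 can also precipitate substantial LAMP2A. Because LAMP2A associates with CD63 and Alix, it could account for your faint bands. The error would be reproducible and leave IgG clean, and your pan-LAMP2 blot cannot separate the co-migrating isoforms. Do the following before booking, giving priority to steps 2 and 4.

1. Lyse in 0.5% NP-40 and precipitate equal portions with ab18529, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG. Wash in 0.15% NP-40.
2. Blot every eluate with both isoform antibodies, and for CD63, Alix and your trafficking protein. **If the ab18529 eluate contains LAMP2A, treat it as mixed.**
3. For each isoform pulldown, divide candidate signal by LAMP2A signal, using unsaturated bands on the same blots. Similar ratios suggest that LAMP2A alone explains the candidate. This is only a rough guide, since tail antibodies may displace partners.
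4. **If capture is mixed, repeat it in cells lacking only LAMP2A.** Target exon 9A, and confirm that LAMP2B and the candidates remain in the input. Alternatively, express tagged LAMP2B near endogenous levels with its tail free, and capture the tag.
5. Accept partners that persist without LAMP2A and disappear without LAMP2B. Those lost after LAMP2A knockout depend on LAMP2A.

If you must use wild-type cells, submit a parallel anti-LAMP2A pulldown. Treat hits favoring anti-LAMP2B as candidates and leave shared hits unassigned. Luminal peptides cannot identify the isoform. Report each hit as co-precipitating with an anti-LAMP2B antibody that also recovers LAMP2A.

The cross-reactivity evidence is qualitative and limited, and steps 3 to 5 are reasoned but unvalidated, so test your own lot. Association between isoforms could also cause co-capture. Recovering LAMP2A with ab18529 from LAMP2B-null cells would confirm true cross-reactivity.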